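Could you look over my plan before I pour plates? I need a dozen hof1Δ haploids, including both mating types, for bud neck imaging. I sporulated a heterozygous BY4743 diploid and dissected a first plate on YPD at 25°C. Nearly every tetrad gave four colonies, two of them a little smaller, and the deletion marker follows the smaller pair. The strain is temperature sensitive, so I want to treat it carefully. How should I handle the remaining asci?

Carry on with YPD at 25°C. The medium becomes a concern when mutant spores go missing, as happens with hof1Δ in W303. In that background they die on YPD at 25°C, although most grow on synthetic glucose medium at the same temperature, so they should be dissected and maintained on synthetic complete plates. The warning sign is a run of tetrads with two survivors, neither carrying the deletion.

Your diploid comes from the S288C background, and your first plate has four-colony tetrads containing the expected mutant pair. Your spores already survive these conditions, so there is no recovery problem for another medium to solve.

1. Digest and dissect about ten more tetrads just as before.
2. Incubate at 25°C until the smaller colonies are easy to pick.
3. Score the marker and mating type. Mutant colonies divided by wild-type colonies should remain close to one.
4. Freeze your twelve segregants promptly, choosing ones of typical mutant size, since unusually vigorous colonies may carry suppressors.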